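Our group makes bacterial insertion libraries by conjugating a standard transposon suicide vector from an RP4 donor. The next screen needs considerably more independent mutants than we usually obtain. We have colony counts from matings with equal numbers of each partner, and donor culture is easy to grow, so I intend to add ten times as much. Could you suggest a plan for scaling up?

Ordinary suicide vectors give recipients no entry exclusion, so abundant donors can keep mating with them until they die, shrinking your library. Add the RP4 exclusion gene trbK inside the transposon, under expression signals your recipient recognises. Try both vectors at 1:1 and 10:1 in triplicate, keeping recipient input and duration fixed. Measure survival against recipients incubated alone, and choose by absolute mutant yield, since percentages conceal deaths. Benefits vary by host, and you should expect little where survival is already good.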